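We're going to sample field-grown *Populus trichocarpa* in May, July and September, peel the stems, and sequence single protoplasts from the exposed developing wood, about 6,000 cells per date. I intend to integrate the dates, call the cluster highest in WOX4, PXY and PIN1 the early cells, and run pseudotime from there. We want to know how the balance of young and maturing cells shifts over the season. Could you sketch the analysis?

Digesting wood into protoplasts erases each cell's position, so its identity and age must be inferred from expression. In poplar, the cluster those three markers pick out may be ray parenchyma. You could then report a seasonal change in rays as a change in young cells, and order the ray lineage backward. Evidence is limited and labs disagree, so test the cluster at each date.

Compare its photosynthesis, meristem-initiation and ANT expression with the other clusters. If photosynthesis alone stands out, count it as putative ray and don't start there. High meristem expression with low photosynthesis makes it a candidate origin, even without ANT, which is nearly absent from debarked stems of your species. For any other pattern, subcluster and withhold direction until you have references that include cambium.

If you can, also sequence microdissected rays, vessels and fibers, and name clusters where whole-transcriptome correlations and shared upregulated genes agree. That gives a workable second labeling, without proven superiority. Settle the identities first, then compare May, July and September proportions.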